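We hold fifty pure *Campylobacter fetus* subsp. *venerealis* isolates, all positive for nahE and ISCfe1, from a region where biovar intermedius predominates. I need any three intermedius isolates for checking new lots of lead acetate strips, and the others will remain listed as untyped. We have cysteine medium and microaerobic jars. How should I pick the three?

The usual worry is that subspecies *fetus* also makes H₂S, but your two markers settle the subspecies.

A timed screen does tend to overlook slow performers, much as an early assay overlooks RNA-splicing drugs that take weeks to act in lab-grown retina. About a fifth of intermedius isolates are strip-negative at 72 hours, which is why naming an isolate venerealis calls for a five-day reading and then transporter PCR.

However, the harm comes only when someone interprets the negatives. Yours will stay untyped, and any three positives will do.

Use the standard test. Incubate sealed cysteine cultures with strips, microaerobically at 37 °C, with the usual uninoculated control. Read at 72 hours and keep three that have blackened, since a positive at that time indicates intermedius.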